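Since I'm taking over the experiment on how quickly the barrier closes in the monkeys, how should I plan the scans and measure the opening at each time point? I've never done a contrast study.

Give a fresh gadolinium injection at each time point, with matched scans before and after it. Contrast left from an earlier dose can stay bright after the barrier closes, so only new enhancement counts.

Start with an unsonicated baseline, then scan at roughly 1, 24 and 48 to 72 hours, adding a later visit if leakage persists. Gentle openings can close within hours, so sample 4 to 6 hours after a separate, identical sonication. Agree on repeated anesthesia and kidney checks with your vet, and get your predecessor's protocol before changing anything.

At each visit, acquire a T1 map, inject 0.1 to 0.2 mmol/kg of a macrocyclic agent such as gadobutrol, flush, and repeat the map 15 to 20 minutes later. Keep dose and delay identical. Variable flip angle gradient echo at about 1 mm with B1 correction works well. If mapping isn't available, use percent enhancement on T1-weighted spoiled gradient echo.

Register the images and measure the change in 1/T1, which tracks concentration, in a fixed target region minus its untreated mirror. For volume, count voxels three standard deviations above the untreated side, excluding vessels and ventricles. Define closure beforehand as a return to the baseline range.

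Always check that the pituitary enhances, because a failed injection looks just like a closed barrier.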